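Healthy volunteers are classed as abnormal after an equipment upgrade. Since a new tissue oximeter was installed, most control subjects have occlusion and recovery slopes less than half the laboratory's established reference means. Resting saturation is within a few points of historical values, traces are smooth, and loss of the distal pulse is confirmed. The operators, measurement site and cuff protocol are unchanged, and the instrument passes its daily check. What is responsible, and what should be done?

The likeliest cause is that the new oximeter measures or processes the signal differently, so your old reference values no longer apply. Devices can agree at rest yet differ twofold or more in slope, which a static daily check does not test. On resting forearm, a time-domain system can read a much slower fall and recovery than a continuous-wave one. That alone does not tell you which is more accurate.

1. Check averaging and output rate first. Heavy smoothing flattens the recovery slope, so select minimum averaging and export at 1 Hz or faster. Smoothing alone should barely affect a steady fall lasting minutes.
2. Compare measurement principle, probe spacing and algorithm. With both slopes halved, this is my main suspect, since sampling more skin and fat, different scattering assumptions or a cerebral calibration may compress the whole response. A shallower minimum and smaller overshoot support it. Use a muscle probe and mode if available.
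3. Calculate one slope by hand against a stopwatch. If the fall is as deep and quick as before, your analysis is probably assuming the wrong sampling interval or units.

Then record both instruments together in 10 to 20 volunteers, swapping positions between occlusions. If the difference persists, or the old unit has gone, establish new reference values, ideally from 120 people for formal limits. Avoid a simple conversion factor unless paired data support it. Plot the difference against the mean throughout the test, since the gap can change with saturation.

Meanwhile, suspend classification against the old limits, review everyone labelled abnormal since installation, and keep ongoing longitudinal participants on the old instrument where possible.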